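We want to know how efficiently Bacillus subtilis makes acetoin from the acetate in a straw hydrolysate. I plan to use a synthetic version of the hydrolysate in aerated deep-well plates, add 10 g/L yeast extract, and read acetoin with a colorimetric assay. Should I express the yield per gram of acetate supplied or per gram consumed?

First establish that acetate contributes. In one engineered E. coli strain, yeast extract supplies nearly all the acetoin and butanediol, so your Bacillus deserves a check. Run triplicates with and without acetate, keeping everything else equal, and measure both products. If acetate clearly raises their sum, keep your medium and divide the increase by acetate consumed. Otherwise, subtraction leaves little to study, so try defined medium with vitamins, 5 g/L acetate and one initial 0.88 g/L aspartate dose, testing that E. coli recipe against its own acetate-free wells. Start with the paired plate.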